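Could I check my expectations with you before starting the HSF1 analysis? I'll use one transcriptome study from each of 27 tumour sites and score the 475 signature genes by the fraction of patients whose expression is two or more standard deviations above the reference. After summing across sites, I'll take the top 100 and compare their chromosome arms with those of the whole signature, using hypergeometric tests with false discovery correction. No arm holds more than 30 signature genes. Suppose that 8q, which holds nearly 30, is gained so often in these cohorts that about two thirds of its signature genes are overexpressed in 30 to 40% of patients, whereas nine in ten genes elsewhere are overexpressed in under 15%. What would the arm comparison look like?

I'll work out the ranking first. Taking 29 genes on 8q, about 19 or 20 are overexpressed in 30 to 40% of patients. Of the roughly 446 genes elsewhere, only about 45 reach even 15%. If every one of those outranked the high 8q genes, the two groups would still fill only about 65 places, so those 8q genes should all make the top 100.

Could the cutoff be creating the result? At 75 genes, I'd have about 20 from 8q against 4.6 expected, and at 150 I'd have at least that many against about nine. The enrichment changes in size, but I'd need a very short or very long list to lose it.

I also wonder whether the reference treats 8q differently from other arms. If it included tumours with the gain, its mean and spread would rise and hide some overexpression. But the stated frequencies already reflect whichever reference was used, and the gap remains wide. Comparing with the whole signature also properly accounts for how many genes each arm contributed at the start.

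I'd therefore expect 8q to stand out clearly, with about 20 of the top 100, perhaps a few more, against six expected. That is a little over threefold enrichment, with a hypergeometric p of very roughly 10⁻⁸ to 10⁻⁷, easily surviving correction across about 40 arms. Other arms should mostly sit near or slightly below expectation, probably with none significant. I'd read this as the shared dosage effect of 8q gain, which needn't imply regulation by HSF1.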